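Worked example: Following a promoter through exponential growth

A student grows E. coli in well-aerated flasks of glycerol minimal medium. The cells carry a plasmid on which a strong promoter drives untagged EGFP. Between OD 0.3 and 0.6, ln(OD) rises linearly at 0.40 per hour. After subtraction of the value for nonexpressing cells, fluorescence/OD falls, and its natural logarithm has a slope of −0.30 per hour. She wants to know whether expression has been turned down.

Before interpreting a decline, consider which protein supplies the signal. EcFbFP and PpFbFP, when strongly expressed in E. coli in minimal medium, can fade under a steady promoter, partly through degradation and possibly through a shortage of flavin. Such curves need confirmation with YFP or GFP.

This student is already using EGFP. It needs no flavin, is long-lived without a degradation tag, and has the oxygen it needs to mature. She can therefore apply the ordinary analysis without building another strain.

Let c be corrected fluorescence/OD, μ the growth rate, and s the slope of ln(c). Net fluorescence production per biomass is c(μ + s), which here is c(0.40 − 0.30), or 0.10c per hour. Holding the signal level would require 0.40c per hour. The cells are thus replacing only a quarter of what growth dilutes. A complete stop would give a slope of −0.40 per hour and halve the signal each doubling.

She should report that expression has dropped substantially from its earlier level, with some production continuing.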